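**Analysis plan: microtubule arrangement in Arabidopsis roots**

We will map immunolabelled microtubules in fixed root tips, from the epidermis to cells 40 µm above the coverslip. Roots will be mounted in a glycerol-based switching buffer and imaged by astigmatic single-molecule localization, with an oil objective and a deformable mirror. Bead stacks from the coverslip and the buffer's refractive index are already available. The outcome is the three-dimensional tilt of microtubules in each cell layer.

**Rationale.** Astigmatism will be increased with depth so that all layers share one calibration curve. With a single setting, higher-order spherical aberration left after correction would make deep spots rounder. Their z range would be compressed, and microtubules in inner cells would seem to lie flatter. Calibrating each layer separately would leave those cells with poorer axial precision.

**Amplitude selection.** The bead stacks will define the reference curve of width difference, wx − wy, against z. For each depth d, in 5 µm increments, we will compute a vectorial point spread function with path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. The sample and immersion indices are ns and ni, NA is the numerical aperture, and ρ is the normalized pupil radius, restricted to NAρ < ns.

We will refocus and subtract only the mirror's corrected modes, so that the residual higher orders stay in the model. Spots simulated with candidate astigmatism amplitudes will be fitted with the same software as the real data. The amplitude that departs least from the reference curve will enter a lookup table.

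**Acquisition and reconstruction.** For every cell, we will measure depth, pre-correct spherical aberration and refine the mirror on blinking molecules. We will then add the amplitude from the table and record overlapping planes. Heights will be assigned from the matched curve, and planes will be merged after drift and focal shift correction. Tilts will be measured from the merged filaments.

**Acceptance criteria.** Cell walls may introduce aberrations that the model omits, and experience from brain slices may not transfer fully to roots. Each layer must therefore show perpendicular spot elongation across focus, recovery of known stage steps scaled for focal shift, and coincident filaments in overlapping planes. Lateral sharpness will not count as validation. Sites where background prevents correction or detection will be excluded, since added astigmatism cannot remedy that.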